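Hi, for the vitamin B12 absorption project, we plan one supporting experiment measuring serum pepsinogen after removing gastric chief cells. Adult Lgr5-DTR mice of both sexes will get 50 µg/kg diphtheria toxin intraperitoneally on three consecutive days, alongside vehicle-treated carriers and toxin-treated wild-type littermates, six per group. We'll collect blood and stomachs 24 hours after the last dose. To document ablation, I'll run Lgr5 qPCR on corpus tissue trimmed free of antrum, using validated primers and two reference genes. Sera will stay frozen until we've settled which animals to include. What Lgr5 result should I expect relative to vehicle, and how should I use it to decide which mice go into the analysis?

Let's start with what the toxin kills. In the corpus, Lgr5 marks a subset of chief cells at the gland bases, so killing them should initially lower Lgr5 mRNA. Trimming away the antrum removes a major competing source, and validated primers with two reference genes cover the ordinary measurement problems. Vehicle-treated carriers are our proper baseline, since the knock-in disrupts one Lgr5 allele, while toxin-treated wild types control for nonspecific toxicity.

However, we collect three days after injury begins, when repair may already be under way. Lgr5 is a Wnt target, and surviving or replacement cells can switch it on during regeneration. Repeated dosing should kill early re-expressers, but we have a final 24 hours in which toxin is clearing. Bulk qPCR combines cell number with expression per cell, so we might see a fall, little change or even a rise after real ablation, though results on such a rebound differ between labs. A fall is our best guess, but we cannot justify a threshold.

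Would a large fall at least prove that chief cells were gone? It would support loss of the Lgr5-expressing subset, while many Lgr5-negative chief cells could remain and keep secreting pepsinogen. We could therefore reject well-ablated mice that are regenerating vigorously and accept mice retaining most of their chief cells. With six per group, even one or two such exclusions could shift the result, and keeping the sera frozen would not remove that bias.

We need a direct measure of the cells, particularly as dying chief cells may transiently leak pepsinogen into blood. Since we are collecting stomachs anyway, we can fix a consistently located corpus strip and count chief cells per gland blind, using intrinsic factor staining, which marks them in mice.

An Lgr5 cutoff carries a real risk of selecting the wrong animals, so we should use none. We include every correctly dosed mouse and interpret its pepsinogen alongside the histological count.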